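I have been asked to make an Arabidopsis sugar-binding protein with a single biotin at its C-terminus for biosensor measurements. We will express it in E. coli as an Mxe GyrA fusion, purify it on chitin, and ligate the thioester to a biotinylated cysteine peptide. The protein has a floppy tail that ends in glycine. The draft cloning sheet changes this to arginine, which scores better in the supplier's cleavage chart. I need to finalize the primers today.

I am keeping the glycine. A residue that cleaves easily on the column can also hydrolyze while the bacteria are growing, and the resulting acid will never accept my peptide. With Arg, Lys or Gln at 25–37 °C, I could forfeit close to half the material before lysis. With Gly, I expect to lose around a tenth or less, and ample thiol should still give good recovery.

Other labs have mixed experience with this, so I will order primers for a backup junction and test my own protein. After six hours of induction at 25 °C, I will run a gel without thiols and divide each band's intensity by its mass. Free intein over the sum of free intein and fusion then gives my loss.

I will load the chitin without thiols, then leave it in 200 mM MESNA, strongly buffered with HEPES at pH 7.4, for at least 12 hours at room temperature. Before scaling up, I want little fusion left on the beads, the +124 Da thioester, a successful ligation near 1 mM if solubility allows, and normal sugar binding.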